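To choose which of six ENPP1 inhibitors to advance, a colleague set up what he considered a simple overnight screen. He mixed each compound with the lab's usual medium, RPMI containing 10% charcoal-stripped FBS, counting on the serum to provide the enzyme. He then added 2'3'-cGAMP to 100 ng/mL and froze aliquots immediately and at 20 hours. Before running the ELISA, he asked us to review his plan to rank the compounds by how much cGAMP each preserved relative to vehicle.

Protection data arise when an enzyme consumes substrate in the vehicle wells and an inhibitor prevents that loss. Here there may be no loss to prevent. Ordinary FBS supplies active ENPP1, but charcoal-stripped FBS can fail to hydrolyze cGAMP despite retaining most of its protein. Every well, including vehicle, will probably hold close to 100 ng/mL, and the ranking would reflect noise.

He should first assay just the two vehicle time points at an identical dilution. This also tests his lot, which matters because the missing activity has been described for one product and may not follow every stripping process.

If the cGAMP has persisted, he can keep the medium and supply the enzyme through washed ENPP1-expressing cells. Compounds go in 30 minutes before the substrate, with cell-free wells alongside. After 20 hours, recovery is final concentration over starting concentration, and cell-dependent loss is 1 − (recovery with cells / recovery without cells). Provided that vehicle-treated cells cause clear loss, he can titrate the compounds and rank them by the concentration that halves it.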